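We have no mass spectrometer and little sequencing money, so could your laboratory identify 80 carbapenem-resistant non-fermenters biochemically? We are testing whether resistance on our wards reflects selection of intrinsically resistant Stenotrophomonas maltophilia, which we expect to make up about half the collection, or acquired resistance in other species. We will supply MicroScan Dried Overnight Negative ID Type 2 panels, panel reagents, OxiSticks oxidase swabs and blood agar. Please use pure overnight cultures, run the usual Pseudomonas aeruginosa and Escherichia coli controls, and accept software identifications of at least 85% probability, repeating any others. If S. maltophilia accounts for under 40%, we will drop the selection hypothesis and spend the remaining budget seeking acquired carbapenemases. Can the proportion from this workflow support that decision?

Your decision turns on whether at least 32 of the 80 isolates are called S. maltophilia. If 40 truly are, missing nine would reverse it, so modest losses in one direction matter.

Pure cultures and overnight incubation should suit this organism, and it is within the panel's intended range. The software, however, matches reactions against expected species profiles, and the separately entered oxidase result contributes to non-fermenter identification. S. maltophilia is traditionally described as oxidase-negative, but some isolates test positive, and the reading can depend on the reagent and growth medium. A positive swab from blood agar could therefore steer a true S. maltophilia toward another species or an unresolved result. How often that would happen here is unknown, but one oxidase-positive clone spreading on your wards could affect much of the collection.

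The controls would not reveal this, because P. aeruginosa and E. coli only show that the reagents work on those organisms. Nor does the 85% threshold exclude it. That figure expresses relative fit among the database's candidates, so a wrong name can score highly, and repeating the test would probably reproduce the same reaction. Carbapenem resistance cannot flag the errors either, since every isolate has it.

The surviving risk is thus an undercount, which could send you looking for acquired carbapenemases in isolates whose resistance is intrinsic. There is little room to absorb it, because sampling alone gives a 95% margin of about 11 percentage points around one half.

The panel proportion alone therefore cannot justify dropping the selection hypothesis. Run the panels, but if the count falls below 32, test every isolate not called S. maltophilia, including confident and oxidase-positive identifications, with a validated species-specific PCR. This needs no sequencing, and you can then apply your 40% spending rule to the corrected count.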